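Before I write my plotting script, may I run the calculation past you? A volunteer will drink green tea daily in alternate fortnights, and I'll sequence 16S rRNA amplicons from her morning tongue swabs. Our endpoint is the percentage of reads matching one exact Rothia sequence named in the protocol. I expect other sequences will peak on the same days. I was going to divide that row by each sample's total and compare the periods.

Your calculation is right. Shared peaks become a hazard when someone merges rows and calls them one organism. On the tongue, some sequences from different families track very closely, so that decision needs evidence from whole genomes. Your endpoint is a single sequence's share of reads, which stays the same whether its companions sit in the same cells or in neighboring ones. Divide the Rothia count by each sample's total, multiply by 100, and compare the tea and tea-free fortnights as planned.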